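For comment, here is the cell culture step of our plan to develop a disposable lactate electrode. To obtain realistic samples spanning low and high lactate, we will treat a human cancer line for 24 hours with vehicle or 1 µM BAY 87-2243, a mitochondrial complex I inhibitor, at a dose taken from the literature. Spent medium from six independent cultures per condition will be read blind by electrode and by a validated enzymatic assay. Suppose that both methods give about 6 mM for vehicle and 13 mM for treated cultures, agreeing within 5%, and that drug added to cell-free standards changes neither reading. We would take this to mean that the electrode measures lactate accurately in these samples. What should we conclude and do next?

I am being asked to accept agreement as accuracy, and that depends on the two methods not being wrong together. What would make them share an error? If both use lactate oxidase and detect peroxide, something in spent medium could consume peroxide and depress both readings. Pyruvate can do that, and complex I inhibition could change its concentration.

How well does that story hold up? The reference assay is validated, and I have not been told that it shares the electrode's chemistry. Even if it does, a diluted sample in an assay well and a sample at an electrode surface give an interferent very different opportunities to act. It would have to produce nearly the same bias in both formats, in two metabolically different media. That is possible, but much less plausible than both methods measuring lactate.

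Could the drug itself generate a signal? Adding it to cell-free standards changed neither reading, so I can drop that. Those standards would miss drug metabolites or substances released by stressed cells, but the treated medium contains them, and the electrode still matches the reference there.

I also wonder about the borrowed dose. At 1 µM the compound might have other targets or kill some cells, which would matter if the claim concerned complex I or lactate production per cell. Here the cells only have to supply realistic medium with different lactate concentrations, and they have. A rise from 6 to 13 mM fits increased glycolysis, but the electrode comparison would stand whatever caused it. A dose titration or a second inhibitor would not alter the conclusion.

With six independent cultures per condition and blind readings, I see no surviving reason to hold this up. I am confident that the electrode measures lactate accurately in these spent media, to within about 5% of the reference at around 6 and 13 mM. The team should record that conclusion, accept the culture step as designed, and move on to the next stage of electrode development without adding further controls here.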